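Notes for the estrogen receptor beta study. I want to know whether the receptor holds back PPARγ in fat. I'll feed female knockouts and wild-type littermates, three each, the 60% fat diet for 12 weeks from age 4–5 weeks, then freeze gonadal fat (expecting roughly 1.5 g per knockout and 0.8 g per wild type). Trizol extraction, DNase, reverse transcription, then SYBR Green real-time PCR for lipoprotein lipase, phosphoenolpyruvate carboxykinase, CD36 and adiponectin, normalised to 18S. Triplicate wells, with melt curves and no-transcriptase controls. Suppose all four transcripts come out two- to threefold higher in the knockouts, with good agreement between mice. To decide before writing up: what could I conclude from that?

All four genes are PPARγ targets, so a coordinated rise suggests greater PPARγ activity. Could it merely reflect pads nearly twice as heavy? Ordinary diet-induced enlargement tends to lower adiponectin and phosphoenolpyruvate carboxykinase transcripts, so fatness alone would more likely oppose this pattern than create it. Three mice per genotype gives an imprecise size, but consistent two- to threefold changes are credible when analysed per mouse. A whole-body knockout cannot distinguish action within adipocytes from systemic hormonal effects.

I could conclude that losing estrogen receptor beta raises PPARγ target expression in gonadal fat of high-fat-fed females, supporting the idea that the receptor restrains PPARγ, directly or indirectly.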